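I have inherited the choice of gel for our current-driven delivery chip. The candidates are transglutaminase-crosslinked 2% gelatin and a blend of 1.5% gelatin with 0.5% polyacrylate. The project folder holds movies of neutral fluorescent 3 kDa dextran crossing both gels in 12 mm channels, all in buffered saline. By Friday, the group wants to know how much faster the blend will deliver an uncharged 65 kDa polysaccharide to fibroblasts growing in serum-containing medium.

My first thought was to divide one speed by the other and let any hindrance cancel. But that requires both gels to treat molecular size alike, and even at 2% solids they may not. Between 3 and 70 kDa, mobility can fall by about half in crosslinked gelatin and rise by about half with polyacrylate present. A fourfold advantage in these movies could mean twelvefold for our cargo. Gelatin probably sieves, while the blend may have wider pores, with large molecules excluded from the slow, narrow ones. Neither explanation is confirmed.

So I need new runs.

1. Above all, I will put 3, 10 and 70 kDa neutral dextrans through both gels, with the largest standing in for our cargo.
2. I will use the fibroblast medium, since serum can cut mobility in gelatin by a third or more.
3. I will measure each gel's resistance R and calculate the field as E = IR/L, for current I and channel length L. Polyacrylate lowers resistance, so equal currents give unequal fields.
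4. In at least three channels per gel, I will track each front with the field on, then equally long with it off to estimate diffusion. Apparent mobility is μ = (v_on − v_off)/E.
5. I will plot μ against size and give a blend-to-gelatin ratio for each size. With S = μ_large/μ_small for each gel, ratio_large = ratio_small × S_blend/S_gelatin. One ratio serves for all only if the S values agree within error.

If size matters, I will call the result tracer transport rather than fluid velocity. Should the largest dextran lead, I will test it for residual charge without presuming an artifact. On long runs I will recheck resistance, because a rise could mean polyacrylate is escaping.

The evidence for these magnitudes is narrow and other labs' results are mixed, so Friday's answer must come from our own curves. A new recipe would need remeasuring, and a charged cargo would add electrophoresis.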